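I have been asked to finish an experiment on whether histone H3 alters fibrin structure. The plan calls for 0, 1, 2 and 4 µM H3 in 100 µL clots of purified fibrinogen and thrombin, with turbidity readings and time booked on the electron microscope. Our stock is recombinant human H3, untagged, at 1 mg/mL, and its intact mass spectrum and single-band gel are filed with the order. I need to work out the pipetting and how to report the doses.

I'll convert the doses directly using H3's molecular mass of 15.3 kDa, treating all the protein in the tube as H3. That would be unsafe with the arginine-rich calf thymus fraction, type VIII-S, where core histones purify together and H4 and H2 variants can outweigh H3. My stock is a single recombinant protein with its identity already documented, so the ordinary calculation holds and no composition analysis is needed.

1. I multiply each target in µM by 15.3 to get mg/L. The 1, 2 and 4 µM clots therefore need 15.3, 30.6 and 61.2 mg/L.

2. The stock is 1,000 mg/L, so each 100 µL clot takes 1.53, 3.06 or 6.12 µL. I'll prepare enough of each mixture for all its replicates to avoid pipetting such small volumes.

3. I top up with the stock's storage buffer so that every clot, including the zero, receives 6.12 µL of stock and buffer combined. Fibrin assembly is sensitive to salt, and I want H3 to be the only difference.

4. I hold fibrinogen, calcium and temperature constant, start every clot with the same amount of thrombin, and record turbidity until it levels off. Each dose is compared with the buffer control on the same plate.

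5. I prepare matching clots for electron microscopy and measure fiber diameters on coded images. A cloudier clot alone would not justify saying that its fibers are thicker.

6. I report the reagent as recombinant human H3, with supplier and lot, and plot the results against concentration in µM.

If the treated clots differ reproducibly from their controls, I can attribute the change to H3 under these assay conditions. The experiment can go ahead as planned.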